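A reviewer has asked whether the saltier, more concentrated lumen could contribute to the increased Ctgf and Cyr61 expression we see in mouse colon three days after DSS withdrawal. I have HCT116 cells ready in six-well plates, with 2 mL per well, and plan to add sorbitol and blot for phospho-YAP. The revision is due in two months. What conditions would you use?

The usual first try would be 0.4 M sorbitol, and it could have you telling the reviewer that osmolality inhibits YAP. Doses from 0.2 M upward raise inhibitory phosphorylation. The recovering colon, however, gains only around 100 mOsm/kg, equivalent to 0.1 M, where the response runs the other way.

Add 222 µL of 1 M sorbitol in medium per well, or plain medium for controls, and harvest at 20 minutes. Look for less phospho-S127 and phospho-S381 per total YAP, with more CTGF and CYR61 RNA in sister wells. Resist doubling the dose for a prettier blot, because you may reverse the effect.

Evidence is sparse and not every lab sees the same thing, so check your HCT116 cells at 0, 0.05, 0.1, 0.2 and 0.4 M with matched density and timing. Run any time course separately. Losing OXSR1 should abolish the phosphorylation drop and gene induction, whereas depleting NLK should leave the drop intact. In your reply, describe the connection in mice as correlative.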